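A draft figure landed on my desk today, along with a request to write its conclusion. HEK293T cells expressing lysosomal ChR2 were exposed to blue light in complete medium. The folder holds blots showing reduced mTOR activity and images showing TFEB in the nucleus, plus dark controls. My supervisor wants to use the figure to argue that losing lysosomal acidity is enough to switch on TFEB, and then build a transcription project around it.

The argument needs pH to have risen, and nothing in this folder measures it. I cannot infer it from ChR2's proton permeability. With V-ATPase active, that channel acidifies lysosomes; it takes pump blockade to make it alkalinise them. It inhibits mTOR and sends TFEB to the nucleus despite that initial acidification, so neither result proves acidity was lost.

First I will establish what happened in our cells. I will give them 10 µg/ml pHrodo Red dextran for six hours, chase for an hour, and stimulate at 488 nm. pHluorin is unsuitable because viewing it activates ChR2. Brightening of pHrodo within about two and a half minutes would mean pH fell. I will repeat with bafilomycin A1, since a reversal would implicate the pump.

Next I need a manipulation that really raises pH without an inhibitor. That means lysosomal NpHR3.0, a chloride pump, tagged with mCherry and coexpressed with lysosomal pHluorin. Under 594 nm stimulation, with faint 488 nm imaging, I expect brightening across one to three minutes.

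I will express both readouts as F/F0, dividing background-corrected intensity by its value before stimulation. I will settle on the weakest effective light, provided that cells with only tag and reporter hold steady under it.

Only then will I score TFEB. Whether NpHR3.0 moves it is an open question. For longer treatment I can use 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which is tolerable for six hours. I will recheck pH at the endpoint because the shift's duration is unknown, and look for reduced DQ-BSA breakdown as supporting evidence.

I also want nonconducting and plasma-membrane opsin controls. Even with them, voltage and other ions remain possible causes, and ChR2 raises luminal calcium too. For now, my conclusion will say only that activating lysosomal ChR2 inhibits mTOR and relocates TFEB.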